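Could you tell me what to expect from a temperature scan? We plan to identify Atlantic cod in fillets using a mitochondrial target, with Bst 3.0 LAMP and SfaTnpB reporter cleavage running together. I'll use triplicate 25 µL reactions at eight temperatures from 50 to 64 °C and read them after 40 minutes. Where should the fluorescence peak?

Your range is built around the step that makes DNA, although you measure the step that senses it. A catalytic sensor multiplies whatever it finds, so its own working condition can matter far more than its supply.

With SfaTnpB as that sensor, expect signal at 50–52 °C and essentially none from 54 °C upward, for reasons still unsettled. You might declare 50 °C optimal simply because you looked no lower, and give away sensitivity.

Your scan is centred about 10 °C too high. This pair can work best below both normal LAMP temperatures and the nuclease's stand-alone limit, as it detects amplification that leaves no visible ladder. Shift to 42–54 °C with about 1,000 copies and matched blanks, and rank by fluorescence. Check whether primers and polymerase hinder cleavage, and reduce them if so. Then choose the temperature that reliably detects the least template with negative blanks, probably 46–48 °C.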